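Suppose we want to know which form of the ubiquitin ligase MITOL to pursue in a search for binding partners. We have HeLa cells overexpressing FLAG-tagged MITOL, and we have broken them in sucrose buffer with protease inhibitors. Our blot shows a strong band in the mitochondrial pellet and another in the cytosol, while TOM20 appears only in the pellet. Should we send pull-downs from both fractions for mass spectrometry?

Before you pay for two partner lists, ask whether the living cell had two pools. MITOL crosses the membrane four times, yet a substantial share of the tagged protein can leave mitochondria during fractionation. TOM20 stays behind, so it gives you no warning. Your cytosolic partners might have met MITOL in the tube.

One suspect is p97, an extracting ATPase that protease inhibitors leave running. So divide a fresh harvest, and homogenize half in buffer containing the p97 inhibitor NMS-873 at 10 µM and half with vehicle. Be quick and stay on ice. Don't dose the culture, or you will block real relocation.

Clear the nuclei, pellet at 3,000 × g, and spin what remains at 100,000 × g. Blot equal cell equivalents, check that the three fractions add up to the input, and divide the final supernatant signal by their sum.

If the inhibitor shrinks that share, release after lysis is likely. Its separate benefit is unproven, which is why you run the vehicle. Commission the cytosolic pull-down only if imaging of intact cells also supports that pool.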